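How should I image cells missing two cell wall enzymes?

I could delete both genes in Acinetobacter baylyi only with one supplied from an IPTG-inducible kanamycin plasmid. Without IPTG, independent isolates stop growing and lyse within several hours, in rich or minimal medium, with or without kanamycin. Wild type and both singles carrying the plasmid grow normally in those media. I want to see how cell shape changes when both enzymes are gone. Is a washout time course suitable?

A single late image would mostly show dying cells and miss the first shape defect, so yes, use the time course.

When the only sign of lethality is that a deletion was hard to make, it is worth curing the plasmid first, since the mutant may be viable and promoter leak may hide its phenotype. Your cells, however, lyse when IPTG is removed, even without kanamycin, while the controls grow. That is direct evidence that they need the supplied enzyme under these conditions. Prolonged passage without inducer would mainly select escape mutants.

Grow the double with IPTG to early exponential phase, wash it, and split it into medium with and without IPTG. Treat the plasmid-bearing wild type and singles identically, keeping kanamycin the same throughout. Image at short intervals from the wash until lysis begins, and record optical density. Take matching samples for a western blot so that you can relate shape to the amount of enzyme left.

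Base your interpretation on the earliest changes, and describe the cells as depleted of one enzyme in a background lacking the other.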